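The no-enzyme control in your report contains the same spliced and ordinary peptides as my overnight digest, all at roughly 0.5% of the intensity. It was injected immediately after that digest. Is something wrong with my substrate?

Your substrate is probably fine. This looks like carryover from the preceding injection. Finding the same peptides at a nearly uniform 0.5% is what you would expect if a little digest remained in the needle, valve or column. Synthesis impurities or spontaneous breakdown would give a selective set of peptides, often as strong in the control as in the digest.

You can settle it with a few injections, without repeating the digest:

1. Wash the needle and run two or three high-organic wash cycles, followed by a solvent blank on the normal gradient. Check that the strongest digest peptides have disappeared.

2. Inject the no-enzyme control at the original loading, preferably from an untouched aliquot. If the peptides are gone, they were not contaminants in your substrate.

3. Inject the digest, followed immediately by another blank. The same pattern at around 0.5% in that blank confirms carryover.

Compare extracted ion chromatograms rather than identification lists, since weak peptides can be present without being selected for fragmentation.

If the control still shows the whole pattern after a clean blank, a trace of digest or proteasome probably reached it during handling. Prepare a new control with fresh buffer and substrate, and incubate it overnight as before. If only a few peptides persist, check freshly dissolved substrate for them. Synthesis products with missing residues can be cut into peptides that look spliced, so exclude products sharing their junctions, even if they increase with digestion time. Repurifying or resynthesising is worthwhile if an impurity could obscure or mimic a product you care about.

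In the meantime, do not discard peptides just because they appear in this control, and check that no automatic background filter has done so. They are about 200 times stronger in the digest, which supports their being made by the enzyme. For future batches, run controls first and time points from earliest to latest, with a blank after each heavy digest.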